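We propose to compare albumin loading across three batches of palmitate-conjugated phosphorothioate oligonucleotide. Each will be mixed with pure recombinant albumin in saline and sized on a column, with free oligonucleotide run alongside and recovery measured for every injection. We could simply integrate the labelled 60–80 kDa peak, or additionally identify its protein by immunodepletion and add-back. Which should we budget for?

Losses on the column are the obvious concern, but your recovery measurements will reveal them.

Assigning a peak by size also invites scrutiny, since an unrecognised species of equal size swells the expected one's total. Two near-identical fragments of gasdermin D inflate blot estimates of that cell-death protein's activation in this way. In plasma, your conjugate could likewise remain at 60–80 kDa even without albumin, perhaps on histidine-rich glycoprotein, and I would ask you to rank all binders by concentration over Kd.

But that requires a second binder, and your tubes contain only one protein. Immunodepletion has nothing to distinguish. Budget for simple integration, call the peak albumin-bound, and compare its share of recovered label across batches at matched concentrations.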